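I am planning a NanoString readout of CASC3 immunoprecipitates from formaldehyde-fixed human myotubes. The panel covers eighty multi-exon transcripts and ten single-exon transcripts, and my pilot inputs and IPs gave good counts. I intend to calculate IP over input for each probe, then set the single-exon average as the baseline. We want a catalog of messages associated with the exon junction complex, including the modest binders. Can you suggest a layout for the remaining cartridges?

Give each biological replicate three lanes: input, CASC3 IP, and a control IP from the same lysate with an equal quantity of isotype-matched antibody. That third lane gives every probe its own baseline. Single-exon RNAs collectively show weak CASC3 binding, so using their average could erase the modest binders you want.

Correct counts for technical lane effects and the fraction of each RNA preparation loaded, without scaling IPs to housekeeping or single-exon probes. Calculate percent input as 100 × (input volume / lysate volume per IP) × (IP counts / input counts). Then, probe by probe, divide the CASC3 value by the control value. Keep both in your table and summarize log ratios across replicates. Replace unquantifiable control counts with the quantification limit, marking those enrichments as lower bounds, and rank targets by percent input.

Reserve lanes for a verified CASC3 knockdown with its own inputs. Evidence on individual intronless RNAs differs among labs, so some of your ten may be good negatives. Trust only those that resemble the control IP and do not respond to knockdown.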